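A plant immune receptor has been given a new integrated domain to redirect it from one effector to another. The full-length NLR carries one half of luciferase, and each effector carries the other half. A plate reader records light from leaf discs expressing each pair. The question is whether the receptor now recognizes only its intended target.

Put a receptor lacking the integrated domain on the first plate, and decide specificity by effector-triggered, helper-dependent cell death. The reasoning starts with the light, which appears whenever the luciferase halves meet. Association anywhere on the receptor can bring them together. Swapping one domain leaves every other surface available, so the former effector may still produce light without activating anything. If that signal persists after deletion, while the purified replacement shows no binding and leaves with the chimera stay healthy, infer unproductive association elsewhere. This argument extends limited co-IP evidence, so let your deletion test it.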